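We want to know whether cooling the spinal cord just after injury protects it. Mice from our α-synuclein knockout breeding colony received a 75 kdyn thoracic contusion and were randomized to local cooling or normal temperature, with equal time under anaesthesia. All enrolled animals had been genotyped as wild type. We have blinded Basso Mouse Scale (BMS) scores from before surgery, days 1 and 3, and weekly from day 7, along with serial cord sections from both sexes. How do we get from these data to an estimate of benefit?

Start with what produces a score. A mouse steps when enough circuitry survives and that circuitry receives enough drive. A difference in BMS can therefore come from either source.

The two can pull apart in constitutive α-synuclein knockouts. Injury probably increases reliance on descending dopamine and exposes a weakness that was previously compensated, so these mice can step worse despite sparing more axons. For that comparison, you would score both genotypes before and 15 minutes after a D1/D5 agonist. Anatomy cannot regrow in that time, so a gain points to underused circuits.

Here, every enrolled mouse is wild type. Neither arm carries the deletion or receives a dopaminergic treatment, and randomization balances inherited differences in drive. An agonist challenge is unnecessary, and the usual analysis follows.

1. Because cooling was assigned to whole animals, average the left and right hindlimb scores to obtain one value per mouse per visit.
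2. Because the starting injury affects recovery, check that preoperative scores and recorded impact forces are comparable between arms.
3. Because visits from one mouse are correlated, fit a repeated-measures model with treatment, day, their interaction and sex, including mouse as a random effect.
4. Estimate functional benefit as mean cooled BMS minus mean control BMS at the final visit, with a confidence interval. Also report the proportion reaching plantar stepping, a BMS of at least 4, because the scale's steps are not equally meaningful.
5. Because protection is a claim about tissue, count axons and neurons blind to treatment, out to about 600 µm from the epicentre. Counts can differ even when spared white matter area does not. Examine them by sex.

Read the recovery curves at face value. Higher scores together with greater sparing would support the conclusion that cooling protects the cord and improves function.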